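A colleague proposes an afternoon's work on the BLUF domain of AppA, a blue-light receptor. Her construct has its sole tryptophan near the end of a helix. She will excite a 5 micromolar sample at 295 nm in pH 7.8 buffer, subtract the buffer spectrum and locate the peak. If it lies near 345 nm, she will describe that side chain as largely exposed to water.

That peak would not establish exposure, because this domain gives substantial emission near 345 nm even after all its tryptophans are replaced. A dim, buried tryptophan could be hidden under that band. The extra light comes with the protein preparation, so subtracting buffer leaves it untouched.

She should first scan a tryptophan-free variant, also at 5 micromolar and pH 7.8, with identical settings. If its emission above buffer is negligible beside her construct's, her reading stands. Otherwise, she should repurify it and, if that removes the band, clean both proteins that way and compare again.

For a persistent band, she should follow the variant's emission and 295 nm absorbance from about pH 6 to 9, keeping it folded. A reversible rise in both would support the suspected source, ionized tyrosine, and justify trying a lower pH that preserves function.

If background remains, she should incorporate 7-azatryptophan at the site, excite at 310 nm and detect at 380 nm, where the unlabelled domain gives no band. After testing activity and her own unlabelled control, she should judge exposure from the label.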